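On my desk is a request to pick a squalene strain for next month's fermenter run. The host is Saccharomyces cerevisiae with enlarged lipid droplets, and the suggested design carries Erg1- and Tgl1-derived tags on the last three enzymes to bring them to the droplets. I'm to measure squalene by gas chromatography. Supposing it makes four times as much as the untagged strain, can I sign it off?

A quick sign-off would mistake "better than the parent" for "the best I can build." One anchored enzyme might give more. For prodeoxyviolacein, with this sort of host and these anchors, a combination can be severalfold above the parent and still not reach half of the best single fusion. Limited droplet surface probably explains that.

I can't assume squalene will follow suit. Labs get different outcomes for reasons nobody knows, and with yeast sterols, combined anchors can tie with a single fusion or edge ahead. So I need the direct comparison.

My first build will anchor only squalene synthase, the last enzyme, with the upstream enzymes left in the cytosol. I'll also tag the other two one at a time, since either could gain or suffer, and inspect localization by microscopy. Then the top single, the triple and the parent each get three cultures in one run, with promoters and gene dosage held constant. Should the triple lose, I'll blot for the synthase in both anchored strains. The fermenter slot goes to the single fusion unless the triple yields more.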